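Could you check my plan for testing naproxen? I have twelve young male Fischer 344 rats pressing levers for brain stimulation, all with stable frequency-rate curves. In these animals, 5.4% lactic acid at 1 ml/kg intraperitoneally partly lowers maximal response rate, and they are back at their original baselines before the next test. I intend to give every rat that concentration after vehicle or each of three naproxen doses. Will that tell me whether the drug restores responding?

Data like these arise because abdominal irritation makes a rat work less for rewarding stimulation, and an analgesic relieves that depression. A shared acid concentration can mislead when both sexes are tested. Fischer 344 females may need only a third of the male concentration, and 5.4% can leave their responding depressed for two weeks or longer. That evidence is thin and laboratories disagree, so check it with an ascending pilot if you ever add females.

Your rats are all male, show partial depression, and recover, so go ahead with one concentration.

Counterbalance vehicle and the three doses across rats. In each session, fit curves before and after injection, then calculate the fall in maximal rate and the rise in the log frequency supporting half that rate. Compare each dose with vehicle in a repeated-measures analysis. Include naproxen without acid to detect direct effects on pressing, and use ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, as a positive control. Keep your usual baseline checks, and report the result as efficacy against 5.4% acid in males.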